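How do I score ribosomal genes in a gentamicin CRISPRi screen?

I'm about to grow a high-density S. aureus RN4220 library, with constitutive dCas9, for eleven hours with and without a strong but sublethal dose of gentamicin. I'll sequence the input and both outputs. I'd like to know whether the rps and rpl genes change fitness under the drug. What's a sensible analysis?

Your output reads come from strains that tolerated their knockdown, so expect many strong ribosomal coding-strand guides to be missing from both cultures. Milder template-strand guides persist and can reveal the response.

Default to coding-strand guides, but where both outputs give them under 10 reads, score that gene's template-strand guides separately as partial loss-of-function alleles. Compare their log2(drug/untreated) with intergenic guides. They often rise under bactericidal antibiotics, though direction depends on gene and drug. Fewer doublings under treatment may also flatter slow growers, so test rises by counting colonies with and without gentamicin, including a non-targeting control.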